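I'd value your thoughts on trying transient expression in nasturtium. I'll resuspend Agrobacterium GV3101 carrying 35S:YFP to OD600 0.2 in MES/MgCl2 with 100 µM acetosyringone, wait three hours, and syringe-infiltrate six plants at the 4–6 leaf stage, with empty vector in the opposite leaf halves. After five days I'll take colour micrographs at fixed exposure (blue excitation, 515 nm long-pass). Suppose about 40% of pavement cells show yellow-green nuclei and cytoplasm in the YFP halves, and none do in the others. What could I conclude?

The main alternative to YFP expression is the leaf's own fluorescence. A 515 nm long-pass filter transmits chlorophyll emission and the yellow-green glow of phenolics produced after wounding or bacterial exposure. In colour images, however, chlorophyll appears red, while defence-related fluorescence lies mainly in walls, vacuoles and collapsed cells, especially around the syringe mark. To explain the result, it would have to appear in the nuclei and cytoplasm of about 40% of intact pavement cells while being absent from the opposite halves, which received the same buffer, bacteria and handling. That is very unlikely.

A second possibility is YFP made by the bacteria, since the 35S promoter can be weakly active in Agrobacterium. This would produce specks or patches in the intercellular spaces, however, and would not fill plant nuclei. Free YFP is small enough to diffuse through nuclear pores, so a bright nucleus and a thin layer of cytoplasm around the vacuole are just the pattern expected when the plant cell makes the protein.

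The supported conclusion is that GV3101 delivers T-DNA to nasturtium pavement cells and that the 35S promoter drives detectable YFP expression by day five under these conditions. The plan is sound as described. Because the leaves are waxy and may infiltrate unevenly, it helps to mark the water-soaked area and score within it, away from the syringe contact point. The 40% figure then describes the fraction of pavement cells in the infiltrated tissue that express above the detection threshold at that exposure. It may omit weak expressers, and it does not measure mesophyll expression or establish stable transformation, but it does demonstrate a workable transient expression method.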